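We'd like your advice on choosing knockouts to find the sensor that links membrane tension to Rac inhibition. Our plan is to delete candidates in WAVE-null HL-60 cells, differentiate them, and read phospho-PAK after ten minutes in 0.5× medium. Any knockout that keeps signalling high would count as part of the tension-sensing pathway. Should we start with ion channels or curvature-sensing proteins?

Your phospho-PAK signal will reflect everything that dilution does, including lowering ion concentrations, reducing crowding and triggering volume regulation. A hit could act through any of these. In this very background, half-strength medium roughly doubles volume and brings Rac signalling into line with similarly treated wild type, without a detectable lasting increase in tether force. That leaves tension sensors possible, but your screen would not single them out.

The force response isn't consistent from lab to lab, so establish yours before ordering guides. Measure volume and tether force in the same cells before dilution and through your ten-minute endpoint, keeping supplements constant. Run an isotonic sham, plus a treatment known to shift force.

If force rises clearly over sham, screen both families under those conditions, with controls for other osmotic effects. If the positive control fails or the estimate is imprecise, improve the measurement. If the control works and the confidence interval excludes a meaningful rise, test stronger dilutions in cells that stay intact. Hold the tension screen until you have a condition that demonstrably raises force.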